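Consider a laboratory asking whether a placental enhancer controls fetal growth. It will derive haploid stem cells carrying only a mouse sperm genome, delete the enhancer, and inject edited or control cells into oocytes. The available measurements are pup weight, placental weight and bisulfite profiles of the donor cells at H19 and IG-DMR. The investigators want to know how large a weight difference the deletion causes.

A weight comparison is interpretable only if both donor groups retain paternal imprints, because imprint loss itself stunts pups. Edited cells often spend longer in culture, so gradual erosion can imitate an enhancer effect.

The main safeguard is a two-stage derivation. Feeders, LIF (1,000 U/mL), CGP77675 (1.5 µM) and CHIR99021 (3 µM) are present in both stages. Zona-free blastocysts first grow in supplemented DMEM containing 15% fetal bovine serum. One or two passages later, the cells move permanently into equal parts DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, with regular haploid sorting.

Neither medium suffices alone. The convenient choice of staying in serum lets methylation at both regions decay, while beginning without it produces outgrowths that cannot be passaged.

Even good lines are mixtures, so each edited and control clone is bisulfite-sequenced after expansion, and only those highly methylated at both regions are injected. Pups are delivered by caesarean so that small ones are counted. The schedule has been tested in few lines and does not guarantee Rasgrf1 methylation, which deserves a separate assay in a growth experiment.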